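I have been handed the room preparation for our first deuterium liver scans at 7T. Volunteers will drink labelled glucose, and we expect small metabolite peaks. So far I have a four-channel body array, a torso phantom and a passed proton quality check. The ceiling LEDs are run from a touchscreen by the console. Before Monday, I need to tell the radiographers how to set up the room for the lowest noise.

Deuterium data can contain noise from lamps that are dark, probably because their drivers remain powered. Our touchscreen may do nothing to stop that, so toggling it could give me two equally contaminated recordings. The proton check cannot vouch for 46 MHz either. My baseline has to be taken with the lighting breaker off.

I will ask facilities to label it, looking first in the technical room, and to confirm that we may switch it without losing oxygen monitoring, ventilation, intercom or emergency lights.

Then I will load the torso phantom, shut the door and collect receive-only noise at constant gain and bandwidth, alternating repeatedly between lit, touchscreen off and breaker off. I will compare spectra, channel covariance and standard deviations. Noise that is R times the baseline leaves 1/R of our SNR.

I cannot predict the benefit here. Unless touchscreen off matches the baseline, Monday's instruction is to warn the volunteer, cut the breaker, verify monitoring and noise, and restore power only after the last acquisition, before the table comes out. Calibrations get identical conditions.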